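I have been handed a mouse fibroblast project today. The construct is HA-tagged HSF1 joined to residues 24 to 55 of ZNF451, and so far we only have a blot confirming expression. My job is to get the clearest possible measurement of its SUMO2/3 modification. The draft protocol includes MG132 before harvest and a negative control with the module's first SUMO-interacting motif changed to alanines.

My first edit is to remove MG132. It sounds protective, but it can lower this module's output, probably because SUMO2/3 piles up on other proteins and the free pool shrinks. I also need the second motif mutated, since a single mutant can stay active in cells.

I will express the fusion, double mutant, unfused HSF1 and a noncleavable HSF1-SUMO2 standard for 24 to 48 hours. An extra well gets 5 µM ML792 for four hours, which should erase true conjugates. After cold lysis with 20 mM N-ethylmaleimide, I will pull down HA and blot for HA and SUMO2/3. Each SUMO2/3-to-HA ratio, divided by the standard's ratio, approximates the modified fraction, although chains inflate it.

Reports on MG132 are mixed, and I cannot assume that HSF1 escapes degradation. I will therefore compare vehicle, MG132, cycloheximide and both drugs separately, following the ratio, total fusion, ubiquitin conjugates and free SUMO2/3. The inhibitor goes back in only if it raises my signal.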